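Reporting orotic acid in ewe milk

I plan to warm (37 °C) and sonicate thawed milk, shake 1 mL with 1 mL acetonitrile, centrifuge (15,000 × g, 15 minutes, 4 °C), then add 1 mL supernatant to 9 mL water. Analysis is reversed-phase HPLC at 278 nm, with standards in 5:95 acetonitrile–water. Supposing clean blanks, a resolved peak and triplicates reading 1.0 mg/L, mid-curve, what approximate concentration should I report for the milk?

I'll follow the orotic acid from the milk, where it is dissolved in the watery phase, almost entirely as orotate. It should survive thawing, gentle warming and sonication, and it has little affinity for fat.

My first question is whether it goes down with the protein when acetonitrile is added, a loss that milk-free standards wouldn't reveal. To matter, a sizeable fraction would have to bind or crystallise. But this is a small, weakly bound anion at roughly 10 mg/L in a solvent that is still half water, so I expect it to stay dissolved. Liquid trapped in the pellet carries some away, but that doesn't change the concentration in the aliquot I take.

I also wonder whether the extract really occupies 2 mL. Ewe milk is rich in fat and protein, and the solvents contract slightly on mixing, so the liquid volume will be a little smaller. I'd roughly estimate an upward bias of five to ten per cent, which is tolerable for an approximate figure.

That leaves a twofold dilution followed by a tenfold one, ending in about 5% acetonitrile, matching the standards. I would multiply 1.0 mg/L by 20 and report approximately 20 mg/L orotic acid in the milk.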